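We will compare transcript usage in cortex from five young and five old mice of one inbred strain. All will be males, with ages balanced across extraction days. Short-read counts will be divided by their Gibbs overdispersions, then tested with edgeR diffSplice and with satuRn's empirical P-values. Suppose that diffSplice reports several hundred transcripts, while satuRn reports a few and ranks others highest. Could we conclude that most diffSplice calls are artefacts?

Review: Confounding of age with processing is the obvious worry, but the balanced extractions address it.

My concern is the use of one method to referee another. Disagreement counts against a finding only if the referee could have detected it and was given suitable input. Processing that benefits one model may handicap the other.

SatuRn may fail both conditions here. It tends to detect very little with five replicates, and division can lift false positives up its ranking. It models transcripts as shares of a gene total, which unequal divisors alter, although that explanation is untested. You might therefore discard real ageing effects because of the referee's limitations.

Retain divided counts for diffSplice, with edgeR 4.6 or later, since this pairing generally combines better power with false discovery control. Rerun satuRn on raw estimated counts, without expecting that to restore power. The comparison rests on the diffSplice developers' simulations, and outside results are mixed. Check it by measuring a random selection of diffSplice-only hits with isoform-specific PCR in independent mice, where most should reproduce if the calls are sound.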